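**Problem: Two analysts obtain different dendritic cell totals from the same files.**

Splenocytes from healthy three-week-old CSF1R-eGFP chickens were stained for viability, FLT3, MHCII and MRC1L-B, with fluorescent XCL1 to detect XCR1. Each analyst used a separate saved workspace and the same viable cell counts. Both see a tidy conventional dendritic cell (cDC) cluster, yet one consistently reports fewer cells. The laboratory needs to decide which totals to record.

**Likely cause:** The lower count may come from a workspace with an eGFP gate above the cDC gate. That seems reasonable because cDCs express CSF1R, but approximately 20% of them have weak or absent reporter fluorescence with undiminished surface CSF1R. Requiring bright eGFP removes still more, as even green cDCs are dimmer than FLT3-negative macrophages.

**Check:** Display eGFP for each final population. A negative or low minority should be visible. If it is absent, inspect the parent gates and the acquisition threshold.

**Remedy:**

1. Remove any upstream eGFP requirement. If an eGFP threshold prevented events from being recorded, acquire the samples again.
2. Select leukocytes generously by scatter, then singlets, then live cells. Dead cells bind XCL1 without having its receptor.
3. From all these cells, take the distinct FLT3-high XCR1-positive cluster, using a fluorescence-minus-one control for XCR1.
4. Confirm that its green and non-green members are MHCII-high and MRC1L-B-negative.
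5. Multiply the whole cluster's fraction of live singlets by the viable cells recovered.

**Caution:** Reanalyse old files instead of scaling their totals. The 20% figure has little data behind it, and your birds may differ.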